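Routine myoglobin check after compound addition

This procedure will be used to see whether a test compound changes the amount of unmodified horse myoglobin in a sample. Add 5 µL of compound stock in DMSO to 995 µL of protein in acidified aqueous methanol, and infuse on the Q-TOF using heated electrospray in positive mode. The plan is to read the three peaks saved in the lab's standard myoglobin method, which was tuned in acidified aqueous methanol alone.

Five microlitres in a millilitre is only 0.5% DMSO, a level at which myoglobin's charge envelope barely changes.

Saved windows become a concern above about 3%, where the average charge of acid-unfolded myoglobin starts to fall in heated electrospray, ending one to three charges lower near 15%. Labs report differing results, so work in that range calls for a wide scan with and without DMSO, followed by choosing states at the working concentration. This sample is well below that range.

1. Keep the stock addition at 5 µL per millilitre, because the final DMSO concentration determines whether the saved windows fit.

2. Prepare the usual vehicle control with 5 µL of plain DMSO, so that the compound is the only difference between samples.

3. Hold protein, acid and source settings constant, because these can also affect peak intensities.

4. Flush between infusions, because DMSO and sample can linger in the tubing.

5. Load the standard method and acquire with its three saved windows, since this little DMSO gives no reason to move them.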